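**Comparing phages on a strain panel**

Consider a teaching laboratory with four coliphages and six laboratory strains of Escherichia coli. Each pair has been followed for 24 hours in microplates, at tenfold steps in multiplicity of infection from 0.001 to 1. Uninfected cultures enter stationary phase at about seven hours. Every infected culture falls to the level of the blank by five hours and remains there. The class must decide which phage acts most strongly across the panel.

The conventional virulence index suits these data. It compares areas under growth curves up to the onset of stationary phase in the control. That endpoint misleads when a phage lyses its host only afterwards, since a susceptible strain then looks resistant. Host range screens that may contain such phages call for a fixed 24-hour integral, with speed given separately.

Here, all lysis is complete two hours before the controls stop growing, even at the lowest dose. No activity remains for a longer integral to uncover. Every phage covers all six strains, and what separates them is how quickly they act, which the usual index is designed to capture. Calculate it as follows.

1. Subtract the medium blank from all readings.
2. Locate the onset of stationary phase in each strain's uninfected culture. Use this limit for every well containing that strain.
3. Find the area from infection to the limit by the trapezoid rule. For each interval, multiply its duration by the mean of its two readings, then add the products.
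4. At each multiplicity, calculate the local virulence, v = 1 − A(infected)/A(control). Zero means no effect, and values near one mean almost immediate suppression.
5. Plot v against the base-ten logarithm of the multiplicity. Divide the area under this plot by the width of the range, which is three log units here, to obtain the index.
6. Calculate the index for each replicate, and compare phages strain by strain. A mean across strains gives an overall ranking, although differences no larger than replicate scatter should not decide it.

Report the medium, temperature, dose range and integration limit, because indices are comparable only under matching conditions. The highest-scoring phage is the one that suppresses this panel most promptly across the doses tested.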